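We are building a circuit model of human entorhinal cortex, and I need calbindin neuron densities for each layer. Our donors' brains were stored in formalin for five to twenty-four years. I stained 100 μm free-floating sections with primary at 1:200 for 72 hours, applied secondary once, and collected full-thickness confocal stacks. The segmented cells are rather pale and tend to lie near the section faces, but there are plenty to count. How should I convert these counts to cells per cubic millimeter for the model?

Hold off on the conversion, because neurons in the middle of your sections are probably present but unlabeled. Dividing by the whole volume would give your model too few cells. After years in formalin, one incubation may not deliver enough antibody to the core. Repeated fresh primary often corrects this with no retrieval or clearing, so set aside roughly eleven days for a pilot.

1. Select neighboring sections from several donors, including the twenty-four-year brain. Assign them to one, two or three rounds of primary, with matching controls that omit it.
2. Irradiate them in phosphate-buffered saline with a 30-watt ultraviolet lamp for 18–24 hours, so that pale cells stand out from the tissue's own fluorescence.
3. Treat with 0.3% Triton X-100 for 30 minutes. Block for two hours in the same solution containing 2% horse serum.
4. Add anti-calbindin at your existing 1:200 in blocking solution, and keep on a shaker at 4 °C for 72 hours.
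5. **Draw off the antibody and start each further 72-hour round with a new preparation.** This is the change that matters most. At your thickness, plan on three rounds altogether.
6. Wash, give secondary for two hours at room temperature, and repeat with fresh secondary. Wash again and mount.
7. Acquire all stacks identically, subtract background, and graph signal against depth. A sag in the middle points to incomplete penetration. A continuous fall away from the objective points to optical loss.
8. Restain the series using the shortest schedule that shows well-formed neurons evenly through the section. If three rounds cannot achieve that, change to another calbindin antibody.
9. Count with an optical disector, divide by the sampled volume in each layer, and account for shrinkage.

Do not skip the depth graphs. The evidence is chiefly qualitative and mostly from 50 μm sections, and nobody should assume this beats stronger antibody or an unbroken nine-day incubation.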